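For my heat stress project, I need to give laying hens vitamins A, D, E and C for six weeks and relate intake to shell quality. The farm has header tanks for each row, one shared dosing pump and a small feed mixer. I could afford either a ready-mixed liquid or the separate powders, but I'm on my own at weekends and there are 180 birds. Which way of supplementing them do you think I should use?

I'd put the powders in the feed. Weekly batches spare you weekend mixing, and you can vary doses independently of the shared pump.

- Aim for totals per kg of about 10,000 IU vitamin A, 3,000 IU D3, 125 to 250 mg E and 200 to 250 mg C. Buy stabilised forms and premix them into a kilogram of feed first.
- Replicate treatments across rows, for example three diets, including a basal control, each with six groups of ten hens.
- Weigh feed and refusals weekly per group, since heat cuts intake, and measure shells on the same schedule. Bag weekend rations on Friday.

The liquid, added to the header tanks, is better if hens go badly off feed, but it fixes the vitamin ratios and needs mixing daily because vitamin C degrades quickly.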